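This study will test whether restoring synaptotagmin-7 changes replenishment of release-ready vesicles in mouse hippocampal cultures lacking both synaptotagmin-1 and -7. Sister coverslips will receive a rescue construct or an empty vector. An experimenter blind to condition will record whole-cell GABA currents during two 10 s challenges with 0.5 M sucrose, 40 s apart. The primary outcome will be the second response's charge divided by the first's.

The analysis must allow for access resistance, which lies between pipette and cell and approximately doubles between these challenges in both single- and double-deficient hippocampal cultures. On electrical grounds this should depress the outcome, by an amount still to be pinned down.

After cancelling pipette capacitance, we will impose a 5 mV hyperpolarization 100 ms before each challenge. Step size over peak capacitive current will give the resistance. Each condition's two values and their ratio will be reported.

Voltage error will be current I multiplied by uncompensated resistance R, judged against V, the distance from holding to reversal potential. Matching resistance rises will not suffice, because rescue could alter current size.

If errors are appreciable, we will first try series resistance compensation, reset for each challenge, and will label the outcome relative recovery at 40 s. We will also apply I/(1 − IR/V) to every sample, in magnitudes, ahead of steady-current subtraction and integration. Where conditions differ in rise or error, we will accept a rescue effect only if this reanalysis supports it.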